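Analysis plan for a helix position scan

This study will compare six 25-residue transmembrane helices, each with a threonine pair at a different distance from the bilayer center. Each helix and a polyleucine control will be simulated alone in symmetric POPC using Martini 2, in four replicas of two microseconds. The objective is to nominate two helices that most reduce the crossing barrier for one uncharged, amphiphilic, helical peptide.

The primary outcome will be core tail depletion, defined as control minus design in the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane. Hydration and thinning are unsuitable as primary outcomes because central residues can promote crossing by displacing tails without admitting water.

The secondary outcome will be design minus control in mean water beads within 2.5 nm laterally and 2.0 nm of the midplane. It will also be reported by leaflet for off-center pairs.

Helices that lose their transmembrane orientation will be excluded. Both outcomes will be plotted against depth with replica errors, as shifts may amount to a few percent. Nomination will follow tail depletion, with water distinguishing comparable designs and greater depth deciding unresolved cases. No central design will be excluded for low hydration.

Because this ranking is unvalidated and evidence across laboratories is mixed, crossing barriers will be computed for both nominees and the most hydrated design. Those barriers will take precedence in any disagreement.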